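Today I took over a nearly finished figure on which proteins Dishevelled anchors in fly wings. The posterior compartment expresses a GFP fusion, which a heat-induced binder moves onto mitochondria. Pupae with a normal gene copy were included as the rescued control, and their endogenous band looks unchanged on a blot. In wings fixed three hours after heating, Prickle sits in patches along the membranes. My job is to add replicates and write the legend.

Before I write "rescued", what supports it? The blot tells me that untagged Dishevelled exists, but it could be displaced or sitting in broken complexes. Sudden capture of the fusion can act dominantly, freeing Prickle in a way that even a null does not. Patchy membrane staining at three hours is also what I would expect after release and an unpolarized return, which can take under an hour.

More late wings will not distinguish these possibilities. I need fixative ready as a 90 to 120 minute shock at 38°C ends, then hourly samples, with and without the normal copy. I will score cytoplasmic signal, membrane signal and asymmetry separately, and stain for the untagged pool's location. Heated wings lacking the binder or the fusion, and unheated siblings, will be my controls.

Anterior cells cannot automatically serve, because disruption can cross cell boundaries. Small clones will let me trace it cell by cell, especially distally.

Evidence for dominance is narrow and involves one endogenous copy, so I will also try two.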